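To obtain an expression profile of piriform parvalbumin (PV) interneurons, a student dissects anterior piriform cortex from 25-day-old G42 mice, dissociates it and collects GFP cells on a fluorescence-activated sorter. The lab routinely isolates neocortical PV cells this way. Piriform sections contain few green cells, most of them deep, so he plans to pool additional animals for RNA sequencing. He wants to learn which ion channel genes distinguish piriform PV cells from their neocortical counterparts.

Question 1. Will pooling give him the population he wants?

Answer. Pooling helps only if the scarce cells are the usual type. G42 labels a subset of interneurons that can differ between regions, and a sorter inherits that selection just as a patch pipette does. Piriform G42 cells are adapting, with about 450 MΩ input resistance, 1.0 ms spikes and maximum rates around 70 Hz. Neocortical G42 and piriform PV-Cre cells are fast-spiking, at roughly 70 MΩ, 0.4 ms and 200 Hz. His gene list would confound region with cell type.

Question 2. How should he check identity before sequencing?

Answer. He should first map GFP density and layers against a PV-Cre reporter or PV antibody. Next he should patch piriform GFP cells in slices, choosing steps by ΔI = ΔV/R. That means 5–10 pA for passive measurements and about 10 pA near threshold. He can sample these at 20 kHz, but should sample fast-spiking cells faster. Neocortical GFP cells in the same slices control for tissue health, and piriform PV-Cre cells supply the local benchmark.

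For each cell he should extract resistance, time constant, rheobase, spike half-width, maximum rate, sag, interspike interval variability and the ratio of last to first interval. He should subtract each feature's overall mean, divide by its standard deviation and cluster using Ward's method. A distinct G42 cluster disqualifies the line as a representative of local PV cells. Finally, he should stain the GFP cells themselves for PV.

Question 3. What should he sort, and what remains uncertain?

Answer. He should sort PV-Cre reporter cells from both regions, keeping any piriform G42 sample separate. Nobody should assume that sample is either PV-positive or PV-negative without staining. The physiological figures have only slim support and need confirming in adults. Sparseness alone also proves nothing: the somatostatin reporter GIN is sparse in piriform yet remains regular-spiking.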